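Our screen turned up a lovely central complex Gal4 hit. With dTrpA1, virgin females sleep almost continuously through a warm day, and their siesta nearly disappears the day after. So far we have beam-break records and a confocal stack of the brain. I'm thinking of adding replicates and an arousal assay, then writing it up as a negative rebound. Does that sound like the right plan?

Replicates and arousal assays are the customary next step, but neither shows which cells cause each phase. Your driver may also label ventral nerve cord neurons that suppress the siesta independently of brain-induced sleep. First rerun with and without tsh-Gal80, including matched parental controls, and image both tissues to confirm that only cord labelling is lost. Test whether Gal80 changes the baseline- and control-corrected effect on each day separately. If induction stays comparable but the siesta returns, don't claim a rebound. If both effects remain, homeostasis is still a candidate, though unproven.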